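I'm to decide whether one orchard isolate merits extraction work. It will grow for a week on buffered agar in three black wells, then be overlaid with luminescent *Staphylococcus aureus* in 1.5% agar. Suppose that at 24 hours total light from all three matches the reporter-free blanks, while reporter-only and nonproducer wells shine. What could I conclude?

The gel gives me pause, because anything that slows an agent on its way to a target can make the target seem less susceptible. In these wells, hydrophobic antibiotics probably struggle to reach the edge, where surviving reporter can glow enough to disguise a producer. If I were rejecting isolates for staying bright, I'd want the reporter in broth.

To mislead me, though, the survivors have to contribute light, and my supposed wells have none above background. Sheltered cells can turn a dark well bright, but never a bright well dark. However much the agar slowed the compound, the decision would stand, and repeating the test in broth would be wasted work.

I'd call it a prescreen hit. As with any hit, darkness would establish neither killing nor potency, and I'd go on to make the extract and test its activity.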